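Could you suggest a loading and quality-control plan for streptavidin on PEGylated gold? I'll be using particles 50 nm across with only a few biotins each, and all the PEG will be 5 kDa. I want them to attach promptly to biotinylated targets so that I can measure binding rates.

Most people would add a hundredfold streptavidin excess and check particle size. With your coat, that yields normal-sized particles that bind about a tenth as fast as those with shorter background PEG.

Keep the biotin tether at 5 kDa, but use 1575 molecules of 3 kDa thiol-PEG per tether. Stir 170 nM streptavidin while slowly adding the gold. If you cannot change the lengths, raise the protein to 1.7 μM, which restores most binding. Either way, wash the particles and approve them by how well a target surface captures them.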